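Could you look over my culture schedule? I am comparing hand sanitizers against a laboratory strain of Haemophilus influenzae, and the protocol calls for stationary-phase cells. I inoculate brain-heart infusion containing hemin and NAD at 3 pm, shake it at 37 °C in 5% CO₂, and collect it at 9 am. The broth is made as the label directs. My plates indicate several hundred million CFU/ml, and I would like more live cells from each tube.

The change to try first is starting the broth at pH 9.0. Made as directed, it sits near 7.4, and the cells acidify it overnight. H. influenzae grows well from a much more alkaline start, and you can expect roughly four times as many live cells at 18 hours, probably because the base neutralizes acidic waste.

1. Autoclave and cool the broth, titrate it with 1 M NaOH, and filter it at 0.22 µm. Make portions at pH 7.5, 8.5 and 9.0.
2. Add hemin to 10 µg/ml and NAD to 2 µg/ml at 3 pm, since NAD does not keep in alkali, and inoculate equally.
3. At 9 am, measure the pH and plate dilutions. Turbidity would include dead cells.
4. Do this on three days and adopt the start with the highest CFU/ml.

That check matters because the evidence comes from one strain background. Keep added ornithine out, as strains that decarboxylate it raise the pH and can die. Also confirm that the new broth leaves sanitizer sensitivity unchanged.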